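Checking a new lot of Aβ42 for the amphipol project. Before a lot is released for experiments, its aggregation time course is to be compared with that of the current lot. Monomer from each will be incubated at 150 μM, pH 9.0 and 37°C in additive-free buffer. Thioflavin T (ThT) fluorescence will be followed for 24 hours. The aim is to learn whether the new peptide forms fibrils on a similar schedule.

Use ThT alone for this check. Weak fluorescence can conceal fibrils when monomeric Aβ42 is incubated with an eightfold mass excess of non-ionic amphipol at pH 9.0. These samples contain no additive, and in plain buffer the ThT rise agrees with electron microscopy.

1. Prepare both lots on the same day at matched concentrations, because concentration affects how quickly the peptide aggregates.
2. Set up at least three wells per lot, so that you can distinguish a lot difference from ordinary scatter.
3. Include wells of buffer and dye, and subtract their signal to remove background.
4. Seal the plate and keep the reader settings fixed, since evaporation or a change in gain would distort the curves.
5. Read the rise as fibril formation, and compare the times to half-maximal signal. No grids or pelleting are needed, as the dye is a sound guide in this buffer.
6. Release the new lot if its curves fall within the normal run-to-run range of the current one.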